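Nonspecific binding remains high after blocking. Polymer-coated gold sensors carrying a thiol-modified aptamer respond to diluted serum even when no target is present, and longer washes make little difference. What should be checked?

Most likely, serum proteins are sticking to the polymer or to gold exposed through it, which longer washes rarely reverse. The quickest check is to run the same serum over a polymer-only sensor, a scrambled-aptamer sensor and your complete sensor, all blocked identically.

- If the polymer alone fouls, suspect gaps, charge or leftover coupling groups. Quench any maleimides with 1 to 10 mM mercaptoethanol, and backfill gaps with 0.1 to 1 mM short PEG-thiol for 30 minutes. Confirm that the target response survives, since thiols can displace gold-bound layers.
- If both aptamer surfaces respond but the polymer doesn't, proteins are binding the nucleic acid. Add 0.1 mg/mL salmon sperm DNA or tRNA and 0.05% Tween 20, then try 300 mM NaCl if affinity allows.
- If all three jump immediately and recover in buffer, you are seeing a bulk solution effect. Match the buffers and subtract the scrambled reference.
- If only the real aptamer responds, suspect endogenous target or a cross-reacting protein, and test depleted serum.

Judge each change by the ratio of target signal to background. If fouling persists, condition the sensor in blank serum until it stabilises and calibrate in that same matrix. Beyond that, dilute the serum further or move to a denser PEG or zwitterionic coating.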